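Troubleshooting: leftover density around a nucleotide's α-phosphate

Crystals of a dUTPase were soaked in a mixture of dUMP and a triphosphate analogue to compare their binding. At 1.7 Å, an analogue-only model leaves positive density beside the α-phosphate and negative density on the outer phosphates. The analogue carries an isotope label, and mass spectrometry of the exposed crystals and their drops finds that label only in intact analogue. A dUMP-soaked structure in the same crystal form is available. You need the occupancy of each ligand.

Take the dUMP coordinates from your soaked structure and use them as the second component of an ordinary two-ligand refinement.

A soaked reference can mislead when the product was made by hydrolysis inside the crystal. Such product may hold its freshly inverted phosphate in a pose that added product does not adopt, and the reference should then come from analogue co-crystals aged to completion. Here the label shows that the analogue has not been cleaved. The dUMP entered from solution, just as it did in the reference, so there is no reason to prepare aged crystals.

1. Refine a ligand-free model and calculate an omit map of the site.
2. Superpose the dUMP-soaked structure using the surrounding protein atoms, and copy its ligand across.
3. Build the analogue, using the outer phosphates as a guide. Assign the two ligands to different alternate conformations so that the program does not treat them as clashing.
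4. Give each ligand one grouped occupancy and normal tetrahedral phosphate restraints. If the shared uracil density indicates a full site, constrain the occupancies to q for analogue and 1 − q for dUMP. Otherwise, let their sum fall below one.
5. Estimate the starting q from the β- and γ-phosphates, which belong only to the analogue. Tie any waters specific to one ligand to its occupancy.
6. Refine from several starting values, such as 0.3, 0.5 and 0.7. Occupancies and B-factors are correlated, so check that the runs converge and that ligand B-factors resemble those of neighbouring atoms.
7. Inspect the final difference map. If peaks remain, examine the metal, waters and alternative side-chain positions.

Report the occupancies to about one decimal place, together with the concentrations and duration of the soak.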